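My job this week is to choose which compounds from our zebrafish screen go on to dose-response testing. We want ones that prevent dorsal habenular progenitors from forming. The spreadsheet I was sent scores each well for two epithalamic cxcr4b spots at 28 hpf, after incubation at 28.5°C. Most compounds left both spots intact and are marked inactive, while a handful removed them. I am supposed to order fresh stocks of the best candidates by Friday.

I should rescreen at about 36 hpf before ranking anything, and include the compounds marked inactive. The spreadsheet mostly describes pineal projection neurons, since they make the two spots seen at 28 hpf. Habenular cxcr4b at that age amounts to a few cells on the left, if any. A compound that selectively eliminates our progenitors would therefore have been rejected, while the apparent hits may simply disturb the pineal.

I will pilot the timing on vehicle controls, because the evidence for it is slim, and proceed once essentially all show habenular expression. Delayed embryos will need stage matching. With fluorescent cxcr4b, HuC/D and labelled nuclei, I can locate the pineal in dorsal optical sections and give each neighbouring habenula its own score.

Candidates will then be tested for habenular brn3a at 48 hpf. Top priority goes to those that remove both habenular signals while sparing retinal cxcr4b and tectal brn3a, which argues against bad staining or broadly failed neurogenesis. Friday's order will have to wait for that ranking.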